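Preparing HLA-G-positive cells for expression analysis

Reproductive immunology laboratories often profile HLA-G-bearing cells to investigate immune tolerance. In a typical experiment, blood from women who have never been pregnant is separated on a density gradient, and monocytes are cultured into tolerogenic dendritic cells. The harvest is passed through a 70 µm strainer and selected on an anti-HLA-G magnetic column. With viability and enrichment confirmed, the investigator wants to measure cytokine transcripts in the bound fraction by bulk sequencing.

Wash and lyse the entire eluate promptly, keeping it cold until lysis, because cytokine transcripts change quickly during handling. Collect the cells at 300 × g for 5 minutes at 4°C and resuspend them in 1 mL of cold PBS. Centrifuge once more, draw off the liquid and add lysis buffer. Use the same timing for every donor.

The same beads demand an additional step when the input is digested first-trimester villi. There, weakly HLA-G-positive pieces of syncytiotrophoblast can travel with the extravillous trophoblasts, each adding the RNA of a multinucleated body. Such eluates are examined microscopically, and the large pieces are separated from the small cells before extraction.

Cultures grown from the blood of women who have never been pregnant contain no placental syncytium. Size separation would therefore sacrifice cells and time without removing that contaminant. Routine flow cytometry for HLA-G, myeloid markers and residual lymphocytes is an appropriate purity check, and the resulting profile can be read as that of the HLA-G-enriched dendritic cells.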